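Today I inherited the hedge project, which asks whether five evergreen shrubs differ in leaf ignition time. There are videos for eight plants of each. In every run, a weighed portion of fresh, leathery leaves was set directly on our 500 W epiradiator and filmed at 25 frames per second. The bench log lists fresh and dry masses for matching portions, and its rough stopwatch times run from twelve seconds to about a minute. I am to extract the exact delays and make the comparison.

The shortest wait in the log is twelve seconds, which is 300 frames and far longer than it takes to put a sample down. I look at that end of the range because thin fuels such as grass can flame the instant they touch a 500 W disc. Their delays bunch near zero, and the heating has to be reduced with a raised mesh before species can be told apart. These thick, moist leaves are nowhere near that limit. Direct contact was suitable, and I can use the videos as they are.

First, I will mark the frame in which each sample lands and the frame in which a flame first appears. I will apply the same definitions throughout, so smoke or glowing alone will not count. The difference between the frame numbers, divided by 25, gives the delay in seconds.

Second, I will match each value to its stopwatch entry to catch mislabelled files and copying errors. I will also confirm from the log that sample mass and warm-up time were consistent.

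Third, I will plot the delays by species, with one value per plant. I will run a one-way analysis of variance, taking logarithms if the spread grows with the mean, and give species means with confidence intervals. An overall difference would not show that every shrub differs from the next, so I will not claim a strict order on that basis.

Fourth, I will calculate moisture content as (fresh mass − dry mass)/dry mass and plot delay against it. A slow species may simply have been wetter on the day it was picked.

Finally, I will describe the heater, sample position and ignition source so that readers know which other figures are comparable. My conclusions will concern leaves, since the behaviour of an entire hedge would need whole-plant burns.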